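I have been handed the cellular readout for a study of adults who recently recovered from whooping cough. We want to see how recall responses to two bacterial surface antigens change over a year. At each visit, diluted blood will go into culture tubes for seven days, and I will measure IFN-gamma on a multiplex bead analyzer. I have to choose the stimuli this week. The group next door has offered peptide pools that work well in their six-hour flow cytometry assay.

The natural move would be to accept the pools, since they are clean and already validated. But they were validated for six hours. My tubes need stimulation for days, in blood whose proteases probably clear short peptides early. A bead analyzer cannot recover IFN-gamma that was never made, and I might mistake flat readings for lost memory.

So I will order both antigens as recombinant proteins and use 5 µg/mL in 1:10 blood at every visit. I need lots below 20 EU/mg to stay under 0.1 EU/mL of endotoxin. Each visit gets medium for background subtraction, mitogen, a familiar recall protein, and an irrelevant protein made like my antigens. The pools can serve for short assays or purified mononuclear cells.

I should not treat this as settled, because data are sparse and labs disagree. Before enrollment, I will compare both forms of a known antigen overnight and at day 7, using people with and without prior exposure to it. If the peptides register only overnight, I have good reason to blame the format.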